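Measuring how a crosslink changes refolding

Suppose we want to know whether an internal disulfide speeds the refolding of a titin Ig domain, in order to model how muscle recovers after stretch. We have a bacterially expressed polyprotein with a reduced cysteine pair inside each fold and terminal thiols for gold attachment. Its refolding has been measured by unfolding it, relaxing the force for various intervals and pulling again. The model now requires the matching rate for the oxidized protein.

Most people would soak the protein in peroxide and repeat the measurement. Yet interior cysteines can remain largely reduced after days of this, probably because the fold shields them. Both rates would then describe much the same material, and the disulfide would seem irrelevant.

The remedy is catalysis. Remove reductants and chelators, then incubate overnight with 1 mM CuCl₂ and 0.3% hydrogen peroxide, moving from 4 °C to room temperature if a cold aliquot converts poorly. Recover the attachment thiols with 20 mM TCEP on ice for 30–60 minutes, which leaves well-buried bonds intact. Finish with size exclusion into buffer containing 1 mM EDTA.

Experience with this treatment is limited, so verify conversion before fitting any rate. Divide shortened unfolding steps by all unfolding steps, pulling hard and long enough to open reduced domains too. Check mass and aggregation as well, since oxidative damage could itself alter folding.

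Then, for each relaxation interval, divide the short steps in the second pull by those in the first. Fit this recovery against time to obtain the oxidized refolding rate.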